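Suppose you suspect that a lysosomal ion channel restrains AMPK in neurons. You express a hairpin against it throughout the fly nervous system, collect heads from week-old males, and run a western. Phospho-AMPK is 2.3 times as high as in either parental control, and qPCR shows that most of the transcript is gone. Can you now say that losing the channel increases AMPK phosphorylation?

Not yet, because you changed two things. Those neurons lost a transcript, and they also began making a hairpin. Making one can push head phospho-AMPK up two- or threefold with no target at all. Neither parent makes one, and qPCR cannot separate the explanations. So put a matched GFP hairpin under the same driver, raise the flies together, and blot them together. Divide your knockdown's normalized signal by theirs, and test that ratio. The evidence for this artifact is narrow, so measure yours too, as GFP hairpin over driver alone.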